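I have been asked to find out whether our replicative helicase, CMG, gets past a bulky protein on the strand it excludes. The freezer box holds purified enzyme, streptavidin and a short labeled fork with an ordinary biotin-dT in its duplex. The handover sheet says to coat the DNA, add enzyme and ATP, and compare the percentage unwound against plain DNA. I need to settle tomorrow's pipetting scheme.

If I coat first, I could lose half my signal through poor loading and mistake that for stalling. I will let CMG bind naked forks in ATPγS, add the blocking protein afterward, and start with ATP plus free biotin. Coated-first and uncoated tubes will tell me whether order matters here.

I also need the block to stay put. Streptavidin holds on single strands but slips off ordinary biotin-dT in duplexes, so I will get traptavidin and challenge the bound duplex with biotin, without enzyme, under my reaction conditions.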